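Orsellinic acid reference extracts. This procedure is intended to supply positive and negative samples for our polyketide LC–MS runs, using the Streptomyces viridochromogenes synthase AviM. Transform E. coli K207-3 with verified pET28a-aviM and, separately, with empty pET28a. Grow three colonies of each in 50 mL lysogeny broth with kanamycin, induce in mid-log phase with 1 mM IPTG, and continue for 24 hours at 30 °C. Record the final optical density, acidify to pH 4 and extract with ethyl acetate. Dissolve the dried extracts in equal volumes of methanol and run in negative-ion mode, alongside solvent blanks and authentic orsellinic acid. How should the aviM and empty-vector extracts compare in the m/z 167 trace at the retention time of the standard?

AviM is an iterative type I polyketide synthase that condenses one acetyl starter with three malonyl units, then cyclizes and releases the chain as orsellinic acid. K207-3 supplies T7 RNA polymerase for expression and the phosphopantetheinyl transferase Sfp to activate the carrier domain, while ordinary metabolism provides the precursors. At pH 4, enough of the product is uncharged to extract into ethyl acetate, and it gives a deprotonated ion at m/z 167.03.

Any help from host enzymes in ring closure or release would matter for assigning those steps to AviM, but it would not change these reference samples. The product would be the same compound, and E. coli cannot make its precursor without the synthase.

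All three aviM extracts should therefore show a clear m/z 167 peak co-eluting with authentic orsellinic acid, with some variation in size between colonies. The empty-vector extracts should show only background at that retention time, as should the solvent blanks. The two sets can serve as the positive and negative samples, respectively.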